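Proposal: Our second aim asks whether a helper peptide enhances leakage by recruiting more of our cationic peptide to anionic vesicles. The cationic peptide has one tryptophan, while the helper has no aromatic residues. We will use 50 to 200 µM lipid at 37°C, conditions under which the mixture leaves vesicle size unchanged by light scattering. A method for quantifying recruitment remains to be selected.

Review: Peptide mixtures raise fears of vesicle fusion, but your sizing covers the relevant conditions.

What matters in choosing a method is that you want to distinguish more material from more effective material. An estimate of quantity drawn from efficacy may blend the two, because anything that alters the later steps can enter the fitted constant.

I would therefore avoid deriving binding from equal-leakage doses. Such fits can be convincingly linear yet return apparent coefficients severalfold higher than tryptophan fluorescence does, perhaps because leakage also reflects translocation and defect formation. How widely this holds is unknown, but you could overstate binding and mistake easier permeabilization for recruitment.

Specify instead that free cationic peptide will be measured from its emission spectrum, with and without helper. Use dye-free vesicles under the leakage conditions, excite at 280 nm and subtract matching blanks. Decompose each spectrum into a free log-normal band, with position and width set by a buffer reference, and an adjustable blue-shifted band. Multiply the reference concentration by the free-band amplitude ratio, then subtract from the total to get bound peptide. A partner can shift the coefficient three- to fourfold, and its dependence on peptide and lipid levels can reverse direction, so make the paired measurements across both working ranges.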